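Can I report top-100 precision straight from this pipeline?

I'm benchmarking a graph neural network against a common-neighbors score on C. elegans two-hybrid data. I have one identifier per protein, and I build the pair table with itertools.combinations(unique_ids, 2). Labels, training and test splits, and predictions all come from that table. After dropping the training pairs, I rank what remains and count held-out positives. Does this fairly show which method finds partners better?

Best answer: It does, and you can keep your calculation. The thing to watch for in these benchmarks is a ranked diagonal. Self-interactions are so much denser that a model can collect hits, even experimental ones, just by guessing homodimers, and the two pair types then need separate comparisons. However, combinations over unique identifiers never pairs a protein with itself, and your labels use the same table. There is nothing to mask. Report hits divided by 100 on identical splits, together with the area under the precision-recall curve and the usual degree-product baseline.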